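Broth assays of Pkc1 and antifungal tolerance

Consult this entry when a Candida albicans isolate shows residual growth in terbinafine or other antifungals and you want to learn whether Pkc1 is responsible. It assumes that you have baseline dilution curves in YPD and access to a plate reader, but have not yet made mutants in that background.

1. Match the inhibitor to each antifungal. For terbinafine, use staurosporine. The more selective cercosporamide can falsely suggest that Pkc1 is unimportant, and reportedly lets hypersensitive mutants withstand terbinafine. For fluconazole, fenpropimorph or micafungin, either is suitable, and agreement between them adds confidence. This choice matters most, because replication cannot repair an incompatible pairing.

2. Find the highest inhibitor dose allowing about 90% of normal growth, so that toxicity does not obscure the result. For staurosporine, cover about 5 to 1,000 ng/mL in twofold dilutions. Treat 37.5 ng/mL with terbinafine and 300–500 ng/mL with fluconazole as guides only.

3. Prepare antifungal gradients with and without that dose. Include concentrations causing less than 50% inhibition alone, which leave room to see enhancement. Incubate for 48 hours at 30°C and measure OD600.

4. Calculate relative growth as (well − blank) / (matching antifungal-free control − blank), which removes the inhibitor's own effect. Compare MIC80 values, the lowest concentrations bringing this ratio to 0.2 or below.

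5. If there is no enhancement, test the inhibitor with a known partner such as micafungin. Success shows that it is active, but leaves compatibility untested.

6. Check compatibility separately for every drug, because a shared target pathway does not ensure it. Look for extra growth with inhibitor at inhibitory antifungal levels, and for rescue of a hypersensitive strain if available. Rescue invalidates the negative, so switch inhibitors. The cercosporamide warning has a small evidence base and no proven mechanism, so recheck compatibility and dose in new media or species.

7. Allow for true negatives. Isolates overexpressing the Cdr1 pump can remain largely fluconazole resistant under Pkc1 inhibition. Whether terbinafine behaves similarly is unsettled.

8. Confirm positives genetically before assigning them firmly to Pkc1, since staurosporine acts on many kinases.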